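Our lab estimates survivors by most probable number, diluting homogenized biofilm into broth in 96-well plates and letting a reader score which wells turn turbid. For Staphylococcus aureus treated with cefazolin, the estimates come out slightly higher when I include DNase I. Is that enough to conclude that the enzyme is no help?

Comparing the estimates directly is standard, but one clump turns a well turbid just as one cell does. By splitting clumps that outlast homogenization, DNase can raise your estimate even while survivors decline.

Add DNase-only and vehicle groups, where a rise with enzyme would suggest dispersal. Then view the homogenates microscopically. If aggregation differs, wash out cefazolin and gently sonicate portions from every group until estimates plateau and particle sizes match, verifying that dispersed control cells survive. Compare again. Until then, you have shown neither a benefit nor its absence.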